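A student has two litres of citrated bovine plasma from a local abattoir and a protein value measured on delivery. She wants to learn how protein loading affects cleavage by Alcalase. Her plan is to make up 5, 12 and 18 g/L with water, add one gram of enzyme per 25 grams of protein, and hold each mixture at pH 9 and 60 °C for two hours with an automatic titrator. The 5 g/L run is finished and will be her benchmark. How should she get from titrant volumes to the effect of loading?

Dialyse the plasma before making up any of the loadings, including the benchmark. The reason follows from what enters the vessel.

Suppose the plasma contains s grams of small solutes per gram of protein. At protein concentration P, their concentration is sP, while the enzyme concentration is P/25. Solutes therefore rise exactly with protein, and no analysis of this series can separate the two. Moreover, the ratio of solutes to enzyme is 25s, whatever P may be. Adding water never lowers it, which may explain why even a 5 g/L run can fall about a third short of what the proteins allow. To get a sound benchmark, she has to reduce s itself.

She should set aside some original plasma and put the rest in a membrane with a cutoff of about 14 kDa, in cold distilled water. The water is replaced until its conductivity settles near the fresh value of roughly 1 µS/cm. Water also crosses the membrane, so the delivery protein value no longer applies. A new assay must determine the dilutions and enzyme doses. She then hydrolyses both materials at 5 and 18 g/L, and preferably at 12.

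Consuming V mL of base of normality N corresponds to V × N / α milliequivalents of cleaved bonds, where α is the fraction of new amino groups that are deprotonated. The m grams of protein contain m × h milliequivalents of bonds. The degree of hydrolysis is thus DH (%) = 100 × V × N / (m × α × h), with α = 0.992 and h = 8.3 meq/g here.

At each loading, the difference between materials gives the effect of dialysis, which she should confirm by assaying free amino groups. A slope found only in the original plasma cannot be credited to protein concentration. Even equal DH can conceal different peptides, so she should compare size profiles from reactions stopped at the same DH.

Support for the expected shortfall is narrow, and salts are only suspects. Naming a culprit would require adding it back to the dialysed material.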